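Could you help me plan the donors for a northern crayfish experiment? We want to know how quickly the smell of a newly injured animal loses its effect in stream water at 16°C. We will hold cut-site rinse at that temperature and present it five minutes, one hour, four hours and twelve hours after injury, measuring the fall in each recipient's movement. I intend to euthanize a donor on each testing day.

Your donor plan suits the question. Daily killing can be avoidable when rinse is simply a standard stimulus, since this species' rinse still slows movement after roughly a month at −20°C. Experience with that is mixed across labs, so you would first confirm that thawed rinse matched fresh and beat water at your working dose.

Your clock, however, starts at injury. You need newly released cue, and any loss during freezing and thawing would be tangled with the decay you want to measure.

Record the time of cutting, rinse and filter promptly, and hold the preparation at 16°C. Use the same dilution throughout. Draw from each day's preparation at all four times, so that donor differences aren't mistaken for ageing. Give each sample to a new recipient, and run water controls alongside, because activity can change through the day. Add food odour ahead of both observation periods, and express movement relative to each animal's baseline.

Go ahead with a fresh donor for every decay series.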